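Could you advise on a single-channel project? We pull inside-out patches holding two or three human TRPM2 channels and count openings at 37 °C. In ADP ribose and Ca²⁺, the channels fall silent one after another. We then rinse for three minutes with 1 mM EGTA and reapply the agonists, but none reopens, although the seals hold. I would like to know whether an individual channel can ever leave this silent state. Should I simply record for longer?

Switch the rinse to 10 mM of the chelator CDTA at pH 7.1, without Mg²⁺ or ADP ribose. Your EGTA leaves about 1 nM free Ca²⁺, which inactivated human TRPM2 appears to bind tightly enough to stay silent for minutes. CDTA gives calculated low picomolar levels. Mg²⁺ would compete for it, and ADP ribose stabilizes the trapped state. Maintain PIP₂, probe with 1–2 s agonist pulses, and expect only some channels to return. The evidence is qualitative, so compare equally long EGTA and CDTA rinses in each patch, and repeat across patches.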